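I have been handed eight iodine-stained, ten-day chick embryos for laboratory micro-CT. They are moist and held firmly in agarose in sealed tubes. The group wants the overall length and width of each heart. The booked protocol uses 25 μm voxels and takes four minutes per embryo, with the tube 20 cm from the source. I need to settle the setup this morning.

Ordinarily I would mount rigidly, equilibrate, and correct drift, although that cannot undo deformation from radiant heat. Such heating matters in long submicron scans beside the source, where single-cell layers can blur. For those I would wrap the tube in layers of reflective Mylar and embed in cocoa butter, which images smoothly despite its crystals.

These embryos, though, spend four minutes 20 cm away, and I am measuring whole hearts at 25 μm. Heating is negligible for this purpose. I will keep the agarose mounts and scan as booked.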